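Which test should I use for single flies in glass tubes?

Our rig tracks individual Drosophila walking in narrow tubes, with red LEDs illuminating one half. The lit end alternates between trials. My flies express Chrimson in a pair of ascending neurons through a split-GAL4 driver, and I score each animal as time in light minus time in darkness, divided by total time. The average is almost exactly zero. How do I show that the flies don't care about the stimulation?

Best answer: What stands out is that you have a split driver and only one genotype. Effector-carrying empty split-GAL4 flies can seek red light even when empty GAL4 flies don't, and alternating ends cannot cancel that. Your zero could therefore conceal aversion. Whether this happens in tubes needs checking, so interleave flies carrying both enhancerless hemidrivers and the same Chrimson, reared and fed retinal identically. Subtract their mean score from your line's, counting each fly once. A reliably negative difference indicates relative avoidance. Claim indifference only if the difference's confidence interval fits within a margin set in advance.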